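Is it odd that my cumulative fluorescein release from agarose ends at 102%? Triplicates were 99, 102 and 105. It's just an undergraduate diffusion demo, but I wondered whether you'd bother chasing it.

No, it isn't odd, and I wouldn't chase it. Your mean is 102% with a standard deviation of 3%, which is entirely consistent with complete release. Pipetting and calibration easily introduce a few percent of error, and a cumulative total carries the errors from every sample.

Report it as 102 ± 3% (mean ± SD, n = 3), without capping or rescaling it to 100%. It makes a handy example for the students of why a measurement can land slightly above a physical limit.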